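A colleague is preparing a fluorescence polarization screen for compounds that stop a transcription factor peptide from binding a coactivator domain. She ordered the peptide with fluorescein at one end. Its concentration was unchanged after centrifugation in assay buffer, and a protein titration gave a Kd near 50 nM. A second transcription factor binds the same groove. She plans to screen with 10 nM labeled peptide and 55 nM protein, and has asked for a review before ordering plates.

Labeling the peptide you want to block is the usual approach, and it fails when the dye makes that peptide insoluble or weak binding leaves it mostly free. In those cases, you label a tighter, dye-tolerant partner for the same site and keep your own peptide unlabeled as the displacement control. Here, however, the conjugate stays dissolved and binds tightly, so the second transcription factor is not needed. Her 55 nM protein will bind half the tracer. She should go ahead, checking displacement by unlabeled peptide in plates containing DMSO.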